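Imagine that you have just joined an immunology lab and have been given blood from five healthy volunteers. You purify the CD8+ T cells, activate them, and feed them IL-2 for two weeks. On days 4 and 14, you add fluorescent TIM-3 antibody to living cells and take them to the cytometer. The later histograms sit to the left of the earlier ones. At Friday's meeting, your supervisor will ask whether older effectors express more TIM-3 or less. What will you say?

You should say that you don't know yet. Think about where your antibody went: it touched only the outside of each cell. Late effectors can keep much of their TIM-3 in the interior, so the surface can grow dimmer while the cell as a whole gains protein. You could have the direction backward.

So repeat the time course with two tubes per volunteer per day. Label with a fixable viability dye and anti-CD8 before you split the sample. Both tubes get saturating anti-TIM-3 for 30 minutes on ice, a wash, about 15 minutes in 2% paraformaldehyde, and another wash. Open the membranes in both, trying 0.1% Triton for five minutes, and check that your epitope and dyes tolerate it. Block with serum.

Now comes the step that matters. One tube gets the same conjugate again for 30 minutes, and the other gets only buffer. The first reports total protein, and the second reports the surface. Wash twice and run them.

What about background? Carry fluorescence-minus-one controls through everything. They cannot reveal antibody sticking nonspecifically inside cells, so also titrate that second stain on knockdown or negative cells.

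Take the matched background off each median, and call the results S and T. For each person, divide late S by early S, then late T by early T, and show both. If S/T drops, suspect a shift inward, but don't call it a percentage, because fixation changes binding.

This picture rests on few donors in one culture system, and the flow assay needs validating. Save lysates at each harvest for an immunoblot, which is also your fallback. Add qPCR for support, and use the confocal to see where the protein sits.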